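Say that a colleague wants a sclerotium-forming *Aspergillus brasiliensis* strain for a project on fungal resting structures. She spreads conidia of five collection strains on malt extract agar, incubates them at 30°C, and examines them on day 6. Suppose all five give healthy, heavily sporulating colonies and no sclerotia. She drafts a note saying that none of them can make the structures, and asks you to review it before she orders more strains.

A sclerotium count reflects the medium as well as the strain. In the related *A. niger*, strains that stay bare on plain malt extract agar can form sclerotia when it contains 1% Triton X-100. Her plates therefore support only the statement that none appeared on that medium by day 6.

Whether *A. brasiliensis* responds similarly is not established, and a paired plating will tell her. She should pour malt extract agar with 10 mL Triton X-100 per litre, and a matching set without. This needs its own plates, as those who use it in *A. niger* find it ineffective in minimal and complete media. She should spread roughly 25–100 conidia per plate, incubate at 30°C, and record colony size and sclerotia on days 6 and 14. A known responder, such as *A. niger* N402, would show that the batch works.

If her strains remain bare, potato dextrose or oatmeal agar with 1% Triton is the next thing to try. She should reword the note and run the paired plates before placing the order.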